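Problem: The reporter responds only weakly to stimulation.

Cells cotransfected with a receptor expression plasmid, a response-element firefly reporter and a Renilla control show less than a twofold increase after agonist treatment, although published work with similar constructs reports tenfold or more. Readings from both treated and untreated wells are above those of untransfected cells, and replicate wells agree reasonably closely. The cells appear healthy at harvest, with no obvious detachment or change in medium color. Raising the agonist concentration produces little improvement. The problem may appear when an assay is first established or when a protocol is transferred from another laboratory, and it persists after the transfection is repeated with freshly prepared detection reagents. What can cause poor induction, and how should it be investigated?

The likeliest cause is high basal activity, which leaves little room for induction. Excess receptor can signal without agonist, and serum may contain ligands or activate the same response element. Titrate the receptor plasmid from about 1 to 100 ng per well of a 24-well plate, keeping total DNA constant. Use charcoal-stripped serum for nuclear receptors, with phenol red-free medium for estrogen receptors, or 0.5% serum overnight for surface receptors.

Alternatively, the stimulated signal may be low because the receptor is poorly expressed, the agonist has deteriorated or the cells lack a necessary partner. Sequence both plasmids, confirm receptor expression and prepare fresh agonist. Check timing as well: cAMP and MAP kinase reporters often peak at 4 to 6 hours, whereas nuclear receptor assays usually use 16 to 24 hours.

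Normalization can also conceal induction if the agonist increases Renilla expression. Examine the two raw signals separately before repeating anything. If both rise, change the control promoter or normalize to total protein. Keep the control plasmid at a tenth of the reporter amount or less.

To distinguish the remaining causes, run one plate with zero, low and current receptor doses, with and without agonist, in normal and stripped or reduced serum. If untreated readings fall and induction improves, basal activity was responsible. Include a stimulus that bypasses the receptor where possible, such as forskolin for a cAMP reporter. A strong response to this alone points to the receptor or agonist, while no response implicates the reporter or cells.

If induction remains poor, test for mycoplasma, obtain the originating laboratory's cells and plasmids, and substitute local components one at a time. Apparently similar reporters can differ greatly because of their minimal promoter and response element copy number.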